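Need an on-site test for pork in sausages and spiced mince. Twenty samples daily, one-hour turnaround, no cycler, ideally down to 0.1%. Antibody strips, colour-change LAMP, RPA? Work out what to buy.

Buy a pork-specific LAMP kit with a mitochondrial target, ideally freeze-dried, and ask for evidence of 0.1% detection in seasoned meat. Choose a metal-indicator or fluorescent readout if available, since vinegar and phosphates can upset pH dyes.

You'll also need:

- Two dry blocks, for lysis and amplification, holding at least 48 reactions in the latter.
- A mini centrifuge, balance, two pipette sets and filter tips.
- A blender with a clean cup per sample, since traces carry over.
- Rapid extraction reagent and about 45 reactions daily, covering samples, pork-spiked duplicates and controls.

Allow roughly $2,000 to $3,000 for equipment and $10 to $20 per sample.

Homogenise 25 to 50 g and follow the kit, typically 10 minutes of hot lysis, a tenfold dilution and 30 minutes at 65 °C. A failed spike suggests spice inhibition, so dilute further or use a spin column. Never open finished tubes. An hour is realistic for small batches, but twenty together will take longer.

Before ordering in bulk, test your own products with 0, 0.1 and 1% pork. If the kit uses a pH dye, weak reactions can amplify without changing colour, so treat negatives as unconfirmed until it reliably detects 0.1% in that product. Sample casings separately, and confirm consequential positives or unconfirmed negatives by laboratory qPCR.

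Antibody strips are simpler if around 1% is acceptable, though sensitivity varies with kit and cooking. RPA is faster, but usually costs more and has fewer ready-made kits.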